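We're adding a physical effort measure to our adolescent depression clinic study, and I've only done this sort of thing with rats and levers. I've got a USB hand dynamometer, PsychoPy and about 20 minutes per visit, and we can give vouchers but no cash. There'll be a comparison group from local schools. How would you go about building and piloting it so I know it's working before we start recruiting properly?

I'd build a choice between an easy squeeze for a small reward and a harder one for more, much like a rat effort discounting task.

1. Check the hardware first. Confirm that PsychoPy reads force at about 50 Hz or better, test it with known weights, and zero it each session. Save raw traces.

2. Take three maximum squeezes with the hand they'll use, seated, with 30 seconds' rest and scripted encouragement. Use the best, and don't reveal that it sets the targets.

3. Let them practise every level with a live force bar, then check understanding. Allow six minutes for setup and practice.

4. Offer 1 point for 10% of maximum against 2, 4, 6 or 8 points for 35, 50, 65 or 80%, held for three seconds. Three repeats give 48 trials, about 11 minutes with rests. Shuffle trials, randomise sides and match durations so that effort isn't confounded with delay. Add four catch trials where easy pays more.

5. Convert points to a voucher they choose and receive that day. Agree the bonus range with your ethics committee early. Finish with effort and voucher ratings and another maximum to check fatigue.

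6. Debug on five colleagues, then pilot about ten pupils and ten patients, asking how they decided. You want hard choices rising with reward and falling with force, most people choosing hard 20 to 80% of the time, and about 90% of squeezes succeeding. If nearly everyone always chooses hard, shrink its reward advantage. If they often fail, lower the top force.

7. Retest the final version after a week or two, run your planned mixed logistic model, and freeze the settings. Don't tune them to maximise the group difference. Plan to report results with and without anyone who always chooses hard. They can be commoner among depressed patients and hide a high-reward deficit in the rest. That varies between samples and may not hold in adolescents, so count them in each group, and recruit enough to keep power without up to a quarter of your patients.

If pilots vary too much for one set of offers, use an adaptive staircase. If squeezing on every trial is too tiring, play out a random subset of choices. Test both groups privately, because classmates can turn grip into a contest.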